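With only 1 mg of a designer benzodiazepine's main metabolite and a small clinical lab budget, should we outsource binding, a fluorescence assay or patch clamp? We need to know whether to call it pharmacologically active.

I would outsource patch clamp, because it directly shows whether the metabolite changes GABA-A receptor function, in which direction and by how much. Automated patch on one subtype keeps the cost down, and an academic lab doing oocyte recordings is a good, often cheaper, substitute.

Ask for human α1β2γ2 or α1β3γ2 at about EC20 GABA, with six concentrations from 1 nM to 10 µM and at least five cells each. Include vehicle, diazepam, the parent drug and reversal by flumazenil. Your 1 mg is ample: at a molecular weight near 350, it makes about 285 µL of 10 mM DMSO stock. Send 50 µL, and first check by LC-MS for residual parent, since a potent contaminant could account for weak activity.

Binding is useful for a cheap affinity comparison, but cannot distinguish a potentiator from an antagonist. Fluorescence suits screening many compounds and is a reasonable fallback if patch is unaffordable, though it can miss weak modulation.

If you see concentration-dependent, flumazenil-sensitive potentiation, report the metabolite as active in vitro. Claiming a clinical contribution also requires relevant unbound concentrations in patients and plausible brain entry. If the curve is flat, have it repeated with 3 µM flumazenil, looking for currents below the GABA-plus-flumazenil baseline, since inhibition at another site may occasionally cancel potentiation, particularly with a 4′ halogen on the pendant phenyl. If that is flat too, add binding and an α2 or α5 receptor before calling it inactive.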